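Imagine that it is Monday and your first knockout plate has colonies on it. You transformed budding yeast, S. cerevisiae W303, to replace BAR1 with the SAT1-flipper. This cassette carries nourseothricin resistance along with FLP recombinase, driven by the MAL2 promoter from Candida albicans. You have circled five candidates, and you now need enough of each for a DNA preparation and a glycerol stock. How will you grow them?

Most of you would reach for broth and add the antibiotic. On Tuesday you might find thin cultures and throw away good knockouts. With this particular cassette, the yeast grows on selective agar but struggles in selective liquid. That is a qualitative observation. We know the promoter leaks in this species, and we suspect that FLP keeps cutting out the marker, but that has not been tested. Dropping the drug simply allows any such cells to multiply.

So remember that while the cassette has to stay, the cells belong on plates. Use YPD agar with 10 or 75 micrograms of nourseothricin per millilitre, and streak the parent alongside to show that your dose stops it. Give colonies two or three days at 28 to 30 degrees. Then patch each candidate onto fresh selective agar, about two centimetres each way, and wait another day or two.

That patch is your culture. Scrape some into 15 percent glycerol for the minus-eighty freezer and some into water for DNA. Then test both junctions, and check for excision with flanking primers.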